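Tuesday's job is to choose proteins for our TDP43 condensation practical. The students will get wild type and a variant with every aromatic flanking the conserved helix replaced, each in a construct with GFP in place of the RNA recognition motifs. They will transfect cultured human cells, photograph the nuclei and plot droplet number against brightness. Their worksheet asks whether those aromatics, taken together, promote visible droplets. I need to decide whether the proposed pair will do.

TDP43's flanking aromatics do more than one job: in cultured human cells, two tryptophans support reporter splicing separately from helping droplets form. That matters when an all-aromatic mutant splices badly and someone blames its lack of condensates. For that question I would change only the phenylalanines.

Does it touch this practical? The students are counting droplets, and their conclusion is about droplets. There is no splicing readout, and these constructs do not even carry the RNA recognition motifs. However the tryptophans assist splicing, that role cannot create a false answer to the worksheet. The question concerns the flanking aromatics as a group, so replacing the whole group is the direct test.

The ordinary protocol fits. They will image 24 hours after transfection, measure each nucleus's fluorescence, count its droplets and compare the constructs over the same brightness range. I expect droplets with wild type and a diffuse signal with the variant.

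I'll keep the proposed pair and put the wild-type and all-aromatic plasmids on the class preparation list.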